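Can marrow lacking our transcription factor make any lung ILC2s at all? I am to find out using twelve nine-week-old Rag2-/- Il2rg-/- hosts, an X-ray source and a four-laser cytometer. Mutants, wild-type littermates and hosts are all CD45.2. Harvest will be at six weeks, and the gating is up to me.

“Any at all” means that a handful of cells will decide the matter, with no tag to show whose they are. A test for presence is only as good as its blank, and calling something deficient does not make it blank. Even a few host cells in my gate could make an essential factor look optional.

These mice can keep Lineage- CD127+ lung cells, some Gata3-high, though negative for ST2 and CD25. Since not everyone detects them, I must examine ours.

I will split the hosts among mutant marrow, wild-type marrow and no graft. All get two 200 cGy doses four hours apart, and recipients get two million cells the next day. After confirming B cell engraftment, I will count Lineage- CD127+ Gata3-high RORγt- cells bearing both ST2 and CD25. Wild-type recipients should fill that gate and ungrafted mice leave it essentially empty. Only mutant counts clearly above that blank will mean yes.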